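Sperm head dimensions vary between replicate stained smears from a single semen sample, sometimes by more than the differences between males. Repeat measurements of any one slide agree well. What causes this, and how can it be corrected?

The likeliest cause is that each slide is being prepared slightly differently, so its heads swell or shrink as a group. Good repeat readings largely clear the measuring step.

Start with fixation and staining, since time in each solution, rinsing and reagent age can all change head size. Stain intensity also moves the edge that software detects. Use timed steps, fresh reagents and one rack for slides being compared. Next comes drying, because thick or slowly dried smears expose cells to osmotic stress for longer. Use the same concentration, about 5 µL per slide, and a fixed drying routine. Finally, cells can sort along a smear, so mix the sample and measure 100 to 200 heads across comparable regions.

To find the step, make six smears from one sample and measure them under phase contrast before and after staining. Differences present beforehand point to smearing or drying, while those appearing afterwards point to processing.

If variation persists, fix in suspension with about 2% glutaraldehyde in buffer matched to the semen's osmolality, and measure unstained wet mounts under phase contrast.

For existing data, fit a mixed model with slide nested within male, adding staining batch if males were spread across batches. No universal correction factor will work. In future, make three slides per male, as extra cells on one slide can't average out a slide effect.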